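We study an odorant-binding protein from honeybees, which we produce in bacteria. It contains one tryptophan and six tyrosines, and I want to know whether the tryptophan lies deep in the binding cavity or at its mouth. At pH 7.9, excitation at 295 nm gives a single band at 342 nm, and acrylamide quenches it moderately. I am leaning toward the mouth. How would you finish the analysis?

Tyrosine absorbs at 295 nm once it loses its phenolic proton, and in some proteins that happens near your pH. The resulting tyrosinate emits at 340-345 nm. A deeply buried tryptophan accompanied by tyrosinate could therefore give both your band and your moderate quenching.

Begin by changing the tryptophan to phenylalanine. Scan this mutant beside the original, matching concentration, pH and settings. How much tyrosinate interferes cannot be predicted reliably, so this measurement matters most. If the mutant hardly emits, go ahead with your interpretation.

If it does emit, measure its 295 nm absorbance across a pH series, with free tyrosine for comparison, and fit the pKa. A value near 8 points to tyrosinate once you have ruled out unfolding and impurities, including ligands carried through purification.

Then give the site its own signal with 7-azatryptophan. Wash a culture of a tryptophan auxotroph, starve it for about 30 minutes, supply the analogue and induce. Excite the purified protein at 310 nm and monitor near 380 nm. Once you know that it binds odorant normally and that unlabelled protein shows no band, repeat the quenching.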